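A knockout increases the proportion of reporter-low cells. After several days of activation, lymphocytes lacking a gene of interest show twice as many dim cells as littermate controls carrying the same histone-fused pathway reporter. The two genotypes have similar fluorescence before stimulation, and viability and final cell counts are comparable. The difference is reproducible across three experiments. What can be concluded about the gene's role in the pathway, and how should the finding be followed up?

The knockout changes the reporter distribution, but you can't yet conclude that the gene regulates the pathway. Histone-fused reporters are usually stable and fade mainly by dilution, so one extra division can roughly halve the signal once production stops. Similar final counts don't exclude this, because extra division can be offset by death that endpoint viability misses.

I'd follow up in this order:

1. Label both genotypes with a compatible division dye, such as CellTrace Violet, and measure daily through day 4 with counting beads. If knockouts divide more but match controls within each generation, dilution is the likely explanation. Dimmer cells within the same generation suggest reduced reporter production or faster loss.
2. Measure the pathway before the first division, at roughly 6 to 24 hours, using two or three endogenous target transcripts. Include a pathway inhibitor to define background. Lower induction supports a signaling defect, and repeating at day 3 tests maintenance.
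3. Stain for CD69, CD25 and subset markers, since poor activation or a different starting mixture could also produce dim cells. If these differ, repeat with sorted naive cells. For B cells, also compare genotypes at matched division and CD138 level, since the knockout may simply make more plasmablasts. With the Notch H2B-Venus reporter, these are more often dim even at equal division number, though the cause is uncertain and your reporter may differ.
4. If a defect remains, coculture congenically marked genotypes to test whether it is cell intrinsic, then restore the gene to test rescue.

Should the dye peaks blur, measure reporter mRNA, which tracks current transcription much more closely than fluorescence does.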